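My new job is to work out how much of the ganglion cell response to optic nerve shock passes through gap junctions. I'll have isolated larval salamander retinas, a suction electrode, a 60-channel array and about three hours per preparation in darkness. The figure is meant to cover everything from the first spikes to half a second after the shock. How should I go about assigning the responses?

I'm being asked for one explanation of a response that has several parts. When a whole system is jolted at once, some effects may travel along its connections while others come from a passing change in the components themselves. All are locked to the jolt, so sharing a trigger tells me little about sharing a route.

Here I can expect antidromic spikes near 5 ms, raised firing for tens of milliseconds and suppression for hundreds. If I called everything after the antidromic spike coupling, I could greatly overstate it. Keeping only cells without that spike wouldn't rescue me, and nor would a blank response to bath shocks, because neither excludes excitability changes caused by driving the nerve.

Which phase needs coupling is a matter of fact about this retina: blocking gap junctions usually abolishes the suppression and leaves the excitation. The latter may partly be intrinsic, though the evidence is indirect.

Each phase therefore gets its own test. I'll choose cells above 1 Hz, deliver 150 shocks 1.5 seconds apart, and bin with edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms, comparing each bin with the 320 ms before the shock. Then I'll repeat on the same cells in 100 µM meclofenamic acid. Loss of suppression will tell me the drug worked, and any excitation that survives will stay out of my coupling estimate.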